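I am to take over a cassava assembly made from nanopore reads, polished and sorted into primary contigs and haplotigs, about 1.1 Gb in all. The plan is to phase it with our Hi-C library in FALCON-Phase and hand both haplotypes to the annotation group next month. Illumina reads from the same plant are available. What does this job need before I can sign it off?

My instinct is to judge only the phasing, since the program should just move sequence between haplotypes. But its placement script, coords2hp.py, cuts contigs where their alignments stop, and tens of megabases can go, heterozygous sequence included. That is known from just one cassava assembly, built on noisy PacBio reads, so I have to find out whether our nanopore contigs suffer too.

I'll run Merqury with the Illumina reads on primaries plus haplotigs, phase with defaults, and run it again. I need unzip-style output, because pseudohaplotypes count shared sequence twice. Unplaced haplotigs get their own tally so that I don't blame trimming for them.

Combined length and k-mer completeness should hold steady, and the heterozygous peak of missing k-mers should not grow. If so, or if only redundant sequence goes, I'll sign off the default run. If unique k-mers leave with the cut ends, I'll edit the script to place whole haplotigs, rerun, and release the files only once I see those k-mers come back.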